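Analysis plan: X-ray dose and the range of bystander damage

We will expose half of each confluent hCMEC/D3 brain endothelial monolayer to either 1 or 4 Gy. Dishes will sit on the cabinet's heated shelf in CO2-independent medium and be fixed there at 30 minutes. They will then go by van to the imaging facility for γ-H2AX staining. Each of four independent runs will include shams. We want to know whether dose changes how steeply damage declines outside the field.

The first consideration is whether the van journey affects interpretation. When partly irradiated brain endothelial cultures are moved between exposure and fixation at 30 minutes, counts about 1.5–3 mm outside the field fall relative to those at the border. That problem requires living cells with a response under way. Our dishes will be fixed before they leave the shelf, so signalling will have stopped and the marks will be preserved. The journey needs no extra control group or correction.

The analysis will proceed as follows.

1. A colleague will code the dishes so that the scorer does not know their treatment. Rules for excluding torn or poorly focused areas will be set before imaging.

2. All dishes from a run will be stained together and imaged with the same settings. One focus detection threshold will apply throughout that run.

3. The border will be located from the shield position marked on each dish, including shams. Nuclei will be grouped into 0.5 mm bands extending 3 mm into the shielded area.

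4. We will calculate mean foci per nucleus in each band and subtract the mean for the corresponding sham band from the same run. This removes background.

5. We will plot these excess counts against distance. To describe shape, we will also divide each by the excess in the border band, provided that band is clearly above background.

6. The primary outcome will be the mean relative count from 1.5 to 3 mm. We will calculate the difference between doses within each run and report its average with a confidence interval. Runs will be the replicates, because nuclei sharing a dish are not independent.

The methods section will state when and where fixation took place. We will send the fixed dishes by van as scheduled and compare the profiles as measured.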